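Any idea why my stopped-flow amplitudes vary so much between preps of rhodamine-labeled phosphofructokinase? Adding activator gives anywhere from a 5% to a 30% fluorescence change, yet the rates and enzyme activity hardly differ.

Most likely your preps differ in labeling stoichiometry. Rates and activity report the enzyme, which seems fine, while amplitude depends on the dyes. If the signal comes from rhodamines stacking or unstacking across subunits, only oligomers with a labeled pair respond. With random labeling, going from 30% to 70% occupancy gives about five times as many pairs.

Compare your best and worst preps in this order:

- Record absorbance spectra with and without activator. For tetramethylrhodamine, a larger change in A520/A555 in the best prep supports stacking. Measure dye per subunit after denaturation, since stacking distorts the estimate.
- Scan an unstained SDS gel for fluorescence. Free dye or labeled contaminants add constant background and call for another size exclusion step.
- If loading and purity match, suspect different labeling sites or dye isomers. Compare fluorescent peptide maps, and use one lot of single-isomer dye.

For the next prep, remove reductant immediately before any thiol labeling, use fresh dye stock, and fix the protein concentration, pH, time and ligands present. Try a small series of dye ratios and match your best prep's loading.

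Keep frozen aliquots of that prep as an instrument reference, and subtract the buffer signal before calculating percentages. Your existing rates should remain usable, but normalize amplitudes within each prep.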